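To find out whether a coating inactivates virus, testers compare coated steel with bare steel. During long wet contact, however, bare steel can itself remove most of the recoverable virus, so a working coating scores close to nothing. An inert plastic surface exposes the problem.

Immunologists likewise compare the receptor blocker IRS661 with a supposedly inactive DNA strand. At high doses that strand also damps the cells' response, and the blocker looks weak. In both cases, the reference has already done some of the treatment's work.

**Exercise**

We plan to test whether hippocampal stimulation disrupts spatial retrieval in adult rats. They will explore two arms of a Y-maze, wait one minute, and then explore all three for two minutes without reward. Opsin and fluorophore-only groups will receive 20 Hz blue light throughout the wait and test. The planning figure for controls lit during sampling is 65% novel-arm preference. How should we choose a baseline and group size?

**Solution**

The comparison group undergoes a substantial procedure while its performance is being scored. Whenever such a procedure moves the outcome in the treatment's direction, less remains for the treatment to change. Here, light without opsin corresponds to the steel or the control strand, and the available range is just the 15 points above chance. If light consumes those, stimulation will seem harmless to retrieval.

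In mice, delay-plus-test light can bring opsin-free controls to about 50%, although sample-phase light leaves preference intact. The flashes probably distract them. For rats this is a suspicion, but enough to make borrowing the 65% unsafe.

Cover the connector and implant, and habituate the rats to flashes outside the maze. Since neither precaution is proven, pilot separate groups of tethered, opsin-free rats with no light, sample-phase light, and delay-plus-test light. Proceed only if the last group is clearly above chance. Then allow about 16 × SD²/D² rats per group for 80% power, where D is the portion of that group's margin over 50 that you expect stimulation to remove, in points.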